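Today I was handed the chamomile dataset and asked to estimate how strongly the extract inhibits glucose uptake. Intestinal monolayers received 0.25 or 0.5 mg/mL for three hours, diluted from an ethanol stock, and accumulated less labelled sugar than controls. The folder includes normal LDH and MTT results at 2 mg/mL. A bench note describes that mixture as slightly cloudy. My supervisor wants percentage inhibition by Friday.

The only dose checked for damage was cloudy, and it was four to eight times stronger than those used for uptake. If harmful constituents precipitated there, the weaker mixtures could be harsher. Leaky cells would retain less label, which I could mistake for inhibition. Short-term MTT can stay high despite leakage, so it cannot settle this.

I need three-hour LDH on a twofold series from 2 down to about 0.03 mg/mL, including both uptake doses, with ethanol held constant. I'll calculate 100 × (treated − vehicle) / (full lysis − vehicle) and trust only doses below the first that exceeds 10%, whatever happens higher up.

I'll also briefly spin cell-free mixtures at low speed and see whether the fraction of absorbance lost at 370 nm rises with dose. Spiking lysate with extract will test for assay suppression.

Chamomile may be fine, since this reversal has thin evidence and an unproven mechanism. I'll report inhibition only for doses that pass. If neither does, we repeat uptake lower down and measure LDH in those wells.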